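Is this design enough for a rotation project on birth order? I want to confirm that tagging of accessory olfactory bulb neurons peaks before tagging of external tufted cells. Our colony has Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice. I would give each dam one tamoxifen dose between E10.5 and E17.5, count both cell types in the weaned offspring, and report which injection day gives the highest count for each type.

A hurried write-up might call the earliest injections "accessory-only," and that would be wrong. They also tag main bulb mitral cells, which this reporter shows faintly and whose axons it hardly shows at all. To ask whether an injection spares mitral cells, you would need to repeat it with a reporter that displays them, such as ROSA26-TRE-mGFP.

Your question, though, is when each of two other types peaks. Both are bright with TRE-tdTomato-sypGFP, and the two reporters give the same overall birth order. Another cross would take months and leave your answer unchanged.

Use a consistent dose, collection age and sampling scheme, with several litters per injection day. Count each type in matched sections, average by day, and divide each curve by its own maximum so that the peaks are easy to compare. Describe the counts as tdTomato-positive cells of each type.

Run the series with the mice you already have, and report the order of the two peaks.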